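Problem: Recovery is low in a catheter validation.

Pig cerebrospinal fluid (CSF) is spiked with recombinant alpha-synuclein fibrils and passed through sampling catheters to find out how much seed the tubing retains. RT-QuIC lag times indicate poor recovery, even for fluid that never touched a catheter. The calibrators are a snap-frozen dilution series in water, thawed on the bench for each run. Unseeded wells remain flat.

Equal amounts of fibril can give different lags when their diluent or freezing history differs. One freeze-thaw can markedly accelerate water dilutions, and five can do more, whereas fibrils in CSF show no obvious change. Fast calibrators then mimic poor recovery. Rerunning them will not help, and a fixed correction fails because the weakest shift most.

1. Prepare new calibrators in seed-negative pig CSF from a single-use aliquot of concentrate. Use the same CSF lot for the catheter test.
2. Add one dose to CSF from several animals and to water. CSF can promote or inhibit seeding, and laboratories differ, so measure the direction and spread. Treat comparisons between animals as approximate.
3. Run complete series in both diluents after zero, one and five cycles, with replicates and unseeded controls, on three independent occasions. The freezing evidence comes from one laboratory and may not transfer to your fibrils or pig CSF.
4. Fit lag = a − b × log10(concentration) over the straight region and compare slopes. Calculate recovery from the fresh, matched curve.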